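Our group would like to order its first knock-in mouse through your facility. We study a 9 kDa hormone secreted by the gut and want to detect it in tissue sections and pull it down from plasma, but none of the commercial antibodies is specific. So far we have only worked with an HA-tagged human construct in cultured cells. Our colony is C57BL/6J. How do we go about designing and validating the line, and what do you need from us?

We'd suggest inserting a small tag at the endogenous locus by CRISPR in C57BL/6J zygotes, using a single-stranded oligo donor. A single HA is a sensible default for both staining and pull-down. ALFA is a good alternative when low plasma levels demand tighter capture.

Settle the position first. The tag must stay on the mature hormone and avoid cleavage sites, receptor-binding regions and modified ends, such as an amidated C terminus. Even if your human construct is fully active, the same tag in the same position could inactivate the mouse hormone while leaving secretion and staining normal. Before we inject, try both tags, at two positions if possible, and compare tagged and untagged mouse versions for secretion, processing and potency, ideally producing them in enteroendocrine cells such as STC-1. Spike some into plasma to check recovery at physiological levels. If no position works, targeted mass spectrometry plus RNA in situ hybridization is the fallback.

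We would sequence founders, breed two or three to C57BL/6J, and confirm the whole locus in the F1. You would then compare homozygotes with wild-type littermates for expression and a physiological readout, and check that staining matches the transcript. Those littermates are also your negative controls. Use a rabbit anti-tag antibody, since endogenous immunoglobulin makes mouse antibodies troublesome in gut. Allow roughly nine to twelve months.

To start, please send the gene and transcript IDs, known processing sites, your construct map and activity data, expected plasma concentration, any knockout phenotype, and your animal protocol and funding details.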